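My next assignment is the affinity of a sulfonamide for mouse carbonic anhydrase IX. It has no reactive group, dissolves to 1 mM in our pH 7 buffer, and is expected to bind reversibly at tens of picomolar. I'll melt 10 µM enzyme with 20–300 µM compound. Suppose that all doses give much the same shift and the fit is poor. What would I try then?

People would blame solubility, but my top dose is well below the limit. I'm more doubtful about asking so tight a complex to stay equilibrated while I heat it. Where unbinding takes longer than the measurement allows, extra ligand may not have its predicted effect.

The human enzyme can show a Tm plateau from 1:1 onward with picomolar ligands, conceivably for that reason. If the mouse enzyme does too, all my doses would lie on it, and the fitted Kd would be too high.

I'd therefore go down in dose, covering 5–20 µM finely after measuring active enzyme. If the corner falls at one equivalent, I'd run the ligand-depletion model through that first saturated point and the ligand-free Tm, excluding the later points.

In a new species this needs validating. I'd weaken binding at pH 5, use unfolding parameters for that condition, and correct both results for sulfonamide and zinc-water ionisation. The intrinsic Kd values should lie within about twofold. For independent support, I'd try titration calorimetry at a pH where those ionisation corrections predict nanomolar binding and the enzyme stays folded.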